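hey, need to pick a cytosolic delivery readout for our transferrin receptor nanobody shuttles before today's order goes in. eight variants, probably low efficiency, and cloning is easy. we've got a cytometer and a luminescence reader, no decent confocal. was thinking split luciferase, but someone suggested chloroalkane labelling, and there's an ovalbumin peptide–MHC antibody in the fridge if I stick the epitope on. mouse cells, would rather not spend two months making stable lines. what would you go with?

I'd go with split luciferase, using HiBiT on the nanobodies and transiently transfected LgBiT. Weak delivery is easier to see as signal gain than as chloroalkane's small signal loss, and the ovalbumin antibody needs H-2Kb cells and can report endosomal processing.

1. Order LgBiT plasmid and protein, live-cell substrate, and DrkBiT peptide to suppress signal from leaked LgBiT, your main false positive.
2. Tag all eight plus a nonbinding control, and check each with LgBiT protein, since tag accessibility varies.
3. Transfect one batch, split into white plates, and dose the next day at 10 nM to 1 µM for four hours.
4. Wash, read with DrkBiT present, and check viability. Lyse parallel wells without DrkBiT for total cell-associated protein.

If your cells transfect badly, use LgBiT mRNA.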